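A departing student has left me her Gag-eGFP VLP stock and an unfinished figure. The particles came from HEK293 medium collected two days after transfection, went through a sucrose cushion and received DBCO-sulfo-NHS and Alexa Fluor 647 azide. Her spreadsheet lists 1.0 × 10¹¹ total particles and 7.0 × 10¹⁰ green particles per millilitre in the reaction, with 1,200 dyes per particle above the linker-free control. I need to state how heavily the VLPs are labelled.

The gap between her counts matters most to me. Three particles in ten are presumably extracellular vesicles, which can be much more amine-reactive than VLPs released by the same cells. At 1,200/0.30, or 4,000 dyes apiece, they would leave nothing for the VLPs, and a few thousand per vesicle is plausible.

I therefore need a two-day mock transfection. Old medium from a plateau culture would be convenient, but it could exaggerate vesicle uptake. I will label the mock vesicles in replicate at 3.0 × 10¹⁰ per millilitre with her recipe and subtract their own linker-free control to get E, the dyes per vesicle. My VLP estimate will be (1,200 − 0.30E)/0.70, with propagated errors and a note that it assumes comparable vesicles.

For the figure, I will count green-only, red-only and coincident spots, allowing 200 nm between peaks, and divide coincident spots by all green ones. I will plot brightness too, remembering that apparently dark VLPs may carry a little dye. Until then, the legend can only call 1,200 a mixture average.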